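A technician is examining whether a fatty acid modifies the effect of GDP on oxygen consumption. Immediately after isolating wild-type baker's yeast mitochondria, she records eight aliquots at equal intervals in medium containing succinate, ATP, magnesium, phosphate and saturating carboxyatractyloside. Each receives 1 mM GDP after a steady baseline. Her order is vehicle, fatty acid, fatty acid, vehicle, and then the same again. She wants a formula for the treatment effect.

The formula follows from what can change the rate when GDP is added.

1. Identify the possible source of stimulation. Nucleoside diphosphate kinase converts GDP and ATP into GTP and ADP. When that ADP can enter the matrix and be phosphorylated, a fresh preparation can respond about 2.3-fold in its first trace and about 1.25-fold thereafter. Balanced ordering cannot remove such a single drop, so that situation calls for a separately reported first trace and a verified plateau.

2. Check whether this route is open. Every chamber here contains carboxyatractyloside, which blocks the ADP/ATP carrier. The ADP cannot drive phosphorylation, so the stimulation that undergoes the drop is absent. GDP may instead slow respiration by roughly 10–15%. The first trace counts as an ordinary replicate.

3. Define the response. For each aliquot, let y be the rate after GDP minus the rate before it. A negative value means that GDP slowed respiration.

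4. Allow for slow aging. Write y = m + bt + dx + e, where m is the underlying vehicle response, b is the drift per run, t is the run number, d is the treatment effect and e is random error. Set x to 1 for fatty acid and 0 for vehicle.

5. Average each group. Vehicle occupies runs 1, 4, 5 and 8, while fatty acid occupies runs 2, 3, 6 and 7. Both have a mean position of 4.5, so their expected responses are m + 4.5b and m + 4.5b + d.

6. Subtract the means. Linear drift cancels, and the estimate of d is (y2 + y3 + y6 + y7)/4 − (y1 + y4 + y5 + y8)/4.

She should therefore use the usual difference of means with all eight traces. Repeating the experiment on independent isolations, with one estimate from each, will give a confidence interval that reflects variation between preparations.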